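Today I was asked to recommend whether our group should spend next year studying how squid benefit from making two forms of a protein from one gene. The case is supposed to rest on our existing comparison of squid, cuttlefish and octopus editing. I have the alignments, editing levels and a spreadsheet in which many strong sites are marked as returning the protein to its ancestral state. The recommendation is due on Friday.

I can't count those marks against the project, because a once-tolerated G fits useful editing as well as repair. Keeping every site, I'll use weak sites' nonsynonymous-to-synonymous ratio to cap how many strong recoding sites prefer A. If editability has no value, the rest prefer G and should acquire it at least neutrally. I'll look for those substitutions in descendants excluded from ancestral calling. Significantly too few would support the project, without choosing its targets. Since labs' findings conflict, I'll separately vary the species and the calling rule before recommending anything.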